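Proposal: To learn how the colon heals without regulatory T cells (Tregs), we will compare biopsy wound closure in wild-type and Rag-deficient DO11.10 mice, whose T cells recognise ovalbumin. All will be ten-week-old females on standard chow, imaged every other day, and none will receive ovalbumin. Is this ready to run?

Review: The design equates withholding a stimulus with its absence. If the surroundings offer a substitute, untreated subjects are already partly treated. Bacteria engineered to turn acetate into butanediol, for instance, make nearly as much without acetate when given yeast extract.

Here, food or microbes probably supply cross-reactive antigen. Both groups could have colonic Tregs, and similar healing would wrongly suggest that Tregs are dispensable.

Without ovalbumin, these mice can exceed wild type in the Foxp3+ percentage of intestinal CD4+ cells, despite no thymic and few splenic Tregs. The cells even look thymic by Helios, Neuropilin-1 and DNA demethylation. Laboratories differ, so first measure Treg percentages and counts in untreated colon, spleen and thymus. Compare chow with purified casein diet, which can lower this background without abolishing it.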